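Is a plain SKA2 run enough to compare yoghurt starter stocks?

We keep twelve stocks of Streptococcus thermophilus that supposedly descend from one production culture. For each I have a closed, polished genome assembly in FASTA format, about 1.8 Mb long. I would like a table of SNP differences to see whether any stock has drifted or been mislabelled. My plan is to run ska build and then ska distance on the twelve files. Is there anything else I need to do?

Building with defaults and then taking distances is the usual route, and its weak point appears with shallow raw reads. Under roughly 30×, the rule that a k-mer must occur five times throws out real variants along with errors, shrinking the distances. Your inputs are finished assemblies, however, and SKA2 applies no count filter to those. There is no threshold to tune, so carry on as planned.

Start by listing the stocks in `stocks.tsv`, putting a name, a tab and the FASTA path on each row. Include the original production culture if you have its genome, since that gives you a baseline for drift.

Then call `ska build -f stocks.tsv -k 31 -o starters` to collect the split k-mers from every genome.

As a quick check on the files, use `ska nk starters.skf`. You should see something near 1.8 million split k-mers per stock, a little less because repeated sequence collapses. A very different figure would make me suspect a truncated file or the wrong organism.

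Finally, get your table from `ska distance starters.skf`. Look at the unmatched k-mers as well as the SNP column, because a deletion or lost plasmid shows up there. Stocks separated by a few SNPs are consistent with recent descent from one culture. One that sits far from all the others is a candidate for mislabelling, and its freezer records deserve a look.

Two ordinary limits remain. Split k-mers cannot reliably resolve changes within repeats, and they miss a SNP when another variant lies within (k−1)/2 bases, which is 15 here. A distance of zero therefore means that no SNPs were detected in the comparable sequence. If you need to establish that two stocks are identical, follow up with a whole-genome alignment of that pair.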